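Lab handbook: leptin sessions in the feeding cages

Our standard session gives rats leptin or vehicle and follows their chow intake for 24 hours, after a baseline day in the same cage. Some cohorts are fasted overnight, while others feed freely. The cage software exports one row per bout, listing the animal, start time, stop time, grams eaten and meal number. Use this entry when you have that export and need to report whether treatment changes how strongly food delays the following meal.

The usual analysis divides each intermeal interval by the preceding meal's weight. This ignores food left from earlier meals and treats baseline waiting as an effect of eating, so it tends to overstate satiety after small meals and understate it after large ones. Keeping only first meals wastes most of the record, while total interval over total grams roughly inverts intake rate.

1. Set one emptying constant, k, so that groups share a scale. Use k = 2√x₀/T if you know that x₀ grams clear in time T. Otherwise choose the value that best predicts held-out vehicle intervals.

2. Reconstruct fullness, because this is what meal weight fails to capture. Begin at zero after a fast or long pause, including the baseline day. At each bout, calculate leftover = max(0, √(previous fullness) − k × gap/2)², then add the grams eaten. The gap runs from when eating last stopped.

3. Match each complete intermeal interval to fullness at its start. An interval cut off by the end of recording has no known length.

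4. Separate light from dark and fasted from fed, since these differences can exceed the drug's effect. Never reset fullness when the lights change.

5. Fit `interval ~ fullness * treatment + (1 | rat)`, adding random slopes if estimable. Pooling helps because a rat may supply only 5–10 meals. Report intercepts (baseline wait), slopes (delay per gram) and predicted intervals at matched fullness.

6. Repeat with 0.5k and 1.5k, because k is uncertain. Overlay a moving average and compare prediction errors with the ratio's. The advantage is clearest in freely fed rats by day, when mean intervals should roughly track 2√x/k. Expect broad scatter and flatter lines at night.

7. Run a logistic regression of whether each bout ends the meal on fullness, because stopping sooner is a separate effect from waiting longer.

8. State that fullness was modelled. Persistently slower emptying can mimic greater sensitivity, and only measuring emptying can separate them.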